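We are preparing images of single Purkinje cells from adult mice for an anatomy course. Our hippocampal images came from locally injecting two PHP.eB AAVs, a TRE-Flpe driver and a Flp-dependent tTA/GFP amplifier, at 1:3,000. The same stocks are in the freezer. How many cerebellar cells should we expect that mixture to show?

Assuming the hippocampal yield would probably overestimate the count badly. A cell lights only when leaky Flpe recombines an amplifier and starts feedback. The labelled fraction therefore equals the coinfected fraction times the probability of switching on. That probability depends on cell type and, nonlinearly, on genomes per cell, so keep the amplifier at 60% of the volume and vary only the driver. Purkinje cells need about 1:30 driver to amplifier genomes, a hundred times your current driver. This figure rests on little evidence, so pilot 1:10, 1:30 and 1:100.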